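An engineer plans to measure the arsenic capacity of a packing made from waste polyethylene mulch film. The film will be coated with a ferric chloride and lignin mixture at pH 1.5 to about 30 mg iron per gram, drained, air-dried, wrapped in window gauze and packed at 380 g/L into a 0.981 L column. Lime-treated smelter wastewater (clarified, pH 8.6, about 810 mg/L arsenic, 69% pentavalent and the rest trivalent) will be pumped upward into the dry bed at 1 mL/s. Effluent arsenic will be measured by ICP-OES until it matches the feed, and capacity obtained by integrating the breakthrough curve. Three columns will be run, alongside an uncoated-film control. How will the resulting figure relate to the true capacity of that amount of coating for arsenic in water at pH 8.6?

Suppose that the three columns agree and the uncoated film takes up nothing, yet the capacity proves wrong. The fault would have to be shared by all coated columns and absent from the control. That points to the coating, which is dried from pH 1.5 without being neutralised or rinsed. Air-drying leaves much of its iron as soluble, acidic ferric chloride and partly hydrolysed salts.

The bed holds about 373 g of packing and 11 g of iron, or 0.2 mol. Hydrolysis could release up to 0.6 mol of acid. Clarified feed has little reserve lime, and its arsenic species provide roughly 10 milliequivalents of buffering per litre. Even if much of the acid is lost in drying or early washout, the rest could acidify many litres. By comparison, a rough adsorption capacity of 0.1 to 0.3 mol arsenic per mol iron corresponds to only 2 to 6 litres of feed. Much of the uptake would therefore occur far below pH 8.6.

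Moderate acidity favours arsenate adsorption, and dissolved iron can precipitate ferric arsenate at close to one arsenic per iron. Running until effluent arsenic matches the feed need not undo this, because the solids re-equilibrate slowly. An opposing error comes from iron washing out of the most acidic zone, which removes sorbent and may carry arsenic with it as colloids. There is no reason for these errors to cancel.

The figure will most likely overestimate the capacity at pH 8.6, because it includes one-off precipitation by an acidic iron salt, although severe washout could reverse the direction. The packing should be neutralised, rinsed with arsenic-free water at pH 8.6 until the outlet pH matches and iron release stops, and assayed for retained iron. Breakthrough can then be measured while monitoring effluent pH and iron.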